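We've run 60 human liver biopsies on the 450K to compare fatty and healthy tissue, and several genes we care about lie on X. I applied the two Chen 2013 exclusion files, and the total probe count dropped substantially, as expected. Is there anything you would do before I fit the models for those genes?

Polymorphic-probe lists cover the sex chromosomes unevenly, so a big total drop says little about X. Chen's polymorphic file flags no X or Y probes, although its cross-reactive partner covers both. Your genes therefore remain unscreened for variants.

Join each file to the manifest and count distinct probes by chromosome. Then refilter using a recent annotation that demonstrably includes X. At minor allele frequencies above 1%, roughly 150–180 X probes should disappear. Definitions differ between lists, so confirm your own figure and report it with the reference version and threshold.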